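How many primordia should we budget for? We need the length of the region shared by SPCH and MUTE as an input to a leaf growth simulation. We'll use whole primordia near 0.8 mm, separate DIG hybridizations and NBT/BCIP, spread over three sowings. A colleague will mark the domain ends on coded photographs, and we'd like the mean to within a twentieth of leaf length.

Scorer expectations would ordinarily worry me, but coding the photographs covers that.

Before choosing a number, notice that every measurement ends at a limit of visibility. If outlying signal is consistently lost, all replicates err in the same direction, and averaging only tightens the interval around a wrong value.

NBT/BCIP can lose the scattered SPCH cells above the basal zone, probably through insufficient sensitivity. Your simulation would inherit a shortened domain and too small a shared region, with no correction factor available.

Spend the budget on tyramide-amplified fluorescence, keeping your separate DIG probes. Allow time to titrate the peroxidase detection against sense controls, two days for 1% Calcofluor White in ClearSee, and confocal sessions for complete base-to-tip stacks. Start with a dozen or more primordia per gene, express positive cell positions as fractions of primordium length, and use the variation among primordia and sowings to calculate your final sample size.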